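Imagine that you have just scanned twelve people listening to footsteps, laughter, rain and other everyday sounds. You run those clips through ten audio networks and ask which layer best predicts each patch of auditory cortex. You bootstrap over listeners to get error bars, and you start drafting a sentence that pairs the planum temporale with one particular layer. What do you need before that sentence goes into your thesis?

You need a second metric, because even tiny error bars only tell you about changing the listeners. Regression can discard features the cortex lacks. Representational similarity analysis keeps them all, so it may reliably prefer another layer. Run it by finding the layer whose sound-by-sound dissimilarities best rank-correlate with the region's. Now correlate the chosen depths between metrics, and compare that with each metric's split-half agreement. If each agrees with itself much better than with the other, your layer depends on your metric. Write the sentence both support, even if it only says which region lies deeper.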